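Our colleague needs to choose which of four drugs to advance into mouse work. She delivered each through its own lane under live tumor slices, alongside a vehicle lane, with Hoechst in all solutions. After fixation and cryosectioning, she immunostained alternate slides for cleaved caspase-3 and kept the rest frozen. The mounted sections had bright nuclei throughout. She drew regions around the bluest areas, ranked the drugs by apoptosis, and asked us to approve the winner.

Rebuild the lane map from the unused slides before choosing a drug. Hoechst can remain localized through sectioning yet spread to all nuclei in buffer, so her regions may credit apoptosis to the wrong treatment. Warm adjacent slides in a closed container with desiccant, air-dry them in darkness, and image them without liquid or coverslip. Align the caspase images by edges and holes, transfer the lane centers, and rerank by stained area fraction against vehicle in equal strips. Evidence for this spreading is only qualitative, so wet and reimage one spare to check.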